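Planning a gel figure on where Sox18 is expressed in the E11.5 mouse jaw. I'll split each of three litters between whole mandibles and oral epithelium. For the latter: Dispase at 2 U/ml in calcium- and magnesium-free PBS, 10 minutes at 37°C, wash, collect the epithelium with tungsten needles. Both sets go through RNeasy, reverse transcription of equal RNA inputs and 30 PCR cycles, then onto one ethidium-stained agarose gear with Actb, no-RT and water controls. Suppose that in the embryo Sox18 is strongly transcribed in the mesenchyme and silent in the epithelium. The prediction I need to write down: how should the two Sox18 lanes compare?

I'll start with what each tube contains. An E11.5 mandible is mostly mesenchyme, so its RNA should carry Sox18 at nearly the full mesenchymal level. The epithelial sample should contain Sox18 message only if other cells come along with it. Equal RNA inputs remove the difference in tissue size.

My main question is whether adhering mesenchyme could produce a convincing epithelial band, since endpoint PCR compresses differences once the stronger reaction plateaus. Dispase attacks the basement membrane, and at this stage the epithelium normally lifts away as a coherent sheet. It also has no blood vessels of its own to contribute Sox18-rich endothelium. For a clean peel, I would roughly estimate carryover at a percent or less, which puts that reaction at least six or seven cycles behind the mandible. If a well-expressed transcription factor first becomes visible at roughly 25 to 27 cycles, the contaminant would be around or below the ethidium detection limit at 30. To make the lanes look alike, I would need something like a tenth of the sample to be mesenchyme, or enough template to plateau very early. That much tissue should be visible as clumps during dissection, so I don't expect carryover to erase the contrast.

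Genomic DNA could also supply a band, but the no-RT control would reveal that, so it is already covered.

I would write down a strong Sox18 band in whole mandible and no band, or at most a faint one, in oral epithelium, with comparable Actb bands and empty no-RT and water lanes. A faint epithelial trace would be compatible with a few adhering mesenchymal cells and would not overturn the prediction.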